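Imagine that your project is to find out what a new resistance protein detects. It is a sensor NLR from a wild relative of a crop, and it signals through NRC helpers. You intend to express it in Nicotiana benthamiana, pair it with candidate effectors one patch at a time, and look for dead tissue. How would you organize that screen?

Notice that the sensor comes from one species while its helpers will come from another. Some transferred sensors, including Solanum americanum Rpi-amr5 and Rpc2, switch on the resident helpers with no effector present. Every patch dies, a different promoter may not help, and a good gene risks being thrown away.

So begin with your sensor alone, next to empty vector, at several bacterial densities, in both wild type and the nrc2/3/4 knockout. A sensor that is quiet and functional in wild type can stay there. Dilution may be enough if it removes background and preserves effector responses. If the knockout dies too, swapping those helpers is no cure.

What if only wild type dies? Move into the knockout and try the donor species' NRC2 first. Check that it leaves tissue healthy with your sensor, since Rpi-amr5 kills even with its own species' NRC3. Check also that it supports an established sensor and effector pair. It could pass both and still not serve your sensor, so record negatives as unresolved, and pursue the patches that die only with effector.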